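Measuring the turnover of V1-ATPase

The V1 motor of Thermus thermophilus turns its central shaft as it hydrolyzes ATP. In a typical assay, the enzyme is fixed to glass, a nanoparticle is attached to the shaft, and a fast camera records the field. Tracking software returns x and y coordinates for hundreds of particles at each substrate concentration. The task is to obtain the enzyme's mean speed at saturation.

Many working motors produce only a smear of positions. Restricting analysis to visible circles can therefore sacrifice most rotors and enrich for slow ones, without disturbing Km or fit quality. Following the angle of a smear also fails, because noise carries points across the center and turns go uncounted.

Use frequency analysis for both selection and speed. After removing particle pairs and tracking jumps, calculate the two-sided power spectrum of x + iy. Subtract reverse power R from forward power F, which cancels nonrotational noise on average. Score each track as sum(F − R)/sum(F + R), summing from the lower of 10 Hz or 5% of typical speed to half the frame rate.

Initially require 0.15 overall and 0.2 during spinning. Fit a Gaussian to F − R over the longest spinning stretch, requiring it to hold at least 80% of the area. Its center is the speed, provided rotation is sustained, mainly one-way and well below half the frame rate. Tighten thresholds until almost no ATP-free particles pass, then average by concentration and fit the kinetics.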